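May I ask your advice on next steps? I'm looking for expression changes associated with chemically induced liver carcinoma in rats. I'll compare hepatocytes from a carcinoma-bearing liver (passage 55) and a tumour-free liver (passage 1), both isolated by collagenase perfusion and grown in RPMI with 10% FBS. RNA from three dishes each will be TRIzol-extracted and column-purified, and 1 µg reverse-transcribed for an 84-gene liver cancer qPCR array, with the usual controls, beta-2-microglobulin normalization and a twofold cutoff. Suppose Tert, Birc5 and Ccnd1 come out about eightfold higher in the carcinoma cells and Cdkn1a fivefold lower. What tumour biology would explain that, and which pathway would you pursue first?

Let's write down what separates our samples: tumour origin, and also 54 passages. Using the same medium doesn't cancel that. Passage 55 cells have been selected for indefinite growth on plastic, whereas freshly cultured hepatocytes in RPMI and serum barely divide, become stressed and commonly induce p21.

Could that produce differences this large? Easily. Tert rises with immortalization, Birc5 and Ccnd1 track proliferation, and Cdkn1a tracks arrest. We could get five- to eightfold changes by comparing a long-established, non-tumour liver line with those same primary cells. Our three dishes each all carry that confound.

Beta-2-microglobulin might also differ between the cultures, but that would move every ratio the same way. It could distort the sizes, but couldn't create changes in both directions.

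So although telomerase activation, survivin expression and a loosened G1 checkpoint all fit carcinoma, we can't attribute this pattern to the tumour, and we shouldn't choose a pathway from it. First we'd measure these four genes in uncultured carcinoma, adjacent liver and untreated liver, or in both isolates at the same early passage, using several validated reference genes. Regenerating liver would help separate malignancy from ordinary proliferation. If the differences survive, cyclin D1 and p21 control of G1 would be a sensible starting point.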